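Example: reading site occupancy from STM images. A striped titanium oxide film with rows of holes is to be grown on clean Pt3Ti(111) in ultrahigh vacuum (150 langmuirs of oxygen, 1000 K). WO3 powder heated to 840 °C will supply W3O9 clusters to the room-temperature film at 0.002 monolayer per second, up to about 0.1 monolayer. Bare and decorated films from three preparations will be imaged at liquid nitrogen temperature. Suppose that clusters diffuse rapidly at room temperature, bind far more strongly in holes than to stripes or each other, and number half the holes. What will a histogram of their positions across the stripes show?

What matters is whether each cluster finds an empty hole before something else traps it. A high arrival rate could make clusters meet and form islands on the stripes, so that the pattern recorded deposition kinetics. Here, though, deposition takes about 50 seconds, and each cluster-sized area receives an arrival only about once in 500 seconds. With holes probably a few nanometers apart, rapid diffusion should deliver clusters to them far sooner. Very few will be mobile at once, and any pairs that form are weakly bound compared with a cluster in a hole.

Running out of holes could also force clusters onto the stripes, but half remain empty even at the end. Cooling should preserve this arrangement and, if anything, strengthen the preference.

Your histogram should therefore peak sharply at the hole rows, repeating with the stripe period, with few counts on the stripes between them. Folded into one period, it will show a dominant peak at the hole position identified on the bare film. About half the holes will be occupied, and you can reasonably read the pattern as a real preference for those sites.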